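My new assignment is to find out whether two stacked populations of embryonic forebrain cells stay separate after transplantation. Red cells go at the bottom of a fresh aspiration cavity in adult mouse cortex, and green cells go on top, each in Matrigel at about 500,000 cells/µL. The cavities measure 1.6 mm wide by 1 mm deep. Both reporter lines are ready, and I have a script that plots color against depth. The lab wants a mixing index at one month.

The usual way to build layers would be a stiff gel of half Matrigel or more, but that risks spoiling the tissue I need to measure. In these cavities, Matrigel-to-medium ratios of just 1:2 or 1:3 already tend to give unpredictable graft sizes and empty spaces beside the host. My depth profiles could end up reflecting faulty filling as much as migration.

I will build both layers at 1:4 and rely on setting time to keep them apart during delivery. Roughly 2 mg/mL is less than the textbook 3-4 mg/mL, but it is enough to gel a confined suspension this crowded.

1. I will enter the lot's protein content in the surgery record and prepare each color in cold 1:4 carrier. Both get the formulation's VEGF (20 ng/mL) and methylprednisolone, though their individual value is unsettled.
2. I will irrigate until no fresh blood appears, probably for 5-20 minutes.
3. The total volume is π × 0.8² × 1, or about 2 µL, so I will lay down 1 µL of red cells. I expect to need around 0.5 µL extra overall to replace absorbed fluid.
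4. I will let the red layer set for 20-30 minutes before adding 1 µL of green cells.
5. I will wait another 10-30 minutes, using the full time if it remains wet and mobile, and then seal with a coverslip.

Before trusting any mixing index, I need to verify the fill here, because the ratio is only lightly supported and outcomes elsewhere are mixed. A two-week pilot at 1:3, 1:4 and 1:5 will let me compare area, consistency across hosts, cell evenness and wall contact. I will also check vessels against the intact side, as the smaller grafts expected at 1:5 might be better supplied. Gaps despite good setting would send me toward greater dilution first.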